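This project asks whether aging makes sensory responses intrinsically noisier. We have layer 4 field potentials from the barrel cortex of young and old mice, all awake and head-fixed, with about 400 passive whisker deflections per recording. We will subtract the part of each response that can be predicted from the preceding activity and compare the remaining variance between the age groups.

First, fit the synchronization band separately for every recording. Predict responses from onset level and prestimulus power(a to b Hz) / power(1 to 50 Hz), trying several lower limits from 1 Hz and upper limits from 5 to at least 40 Hz. Select by five-fold cross-validation on 70% of trials, and calculate residuals on the rest.

The conventional 1–5 Hz numerator, inherited from anesthesia, can miss about a third of the predictable variance in awake mice. That portion would count as noise, so an age difference in waking state could masquerade as a difference in noisiness.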